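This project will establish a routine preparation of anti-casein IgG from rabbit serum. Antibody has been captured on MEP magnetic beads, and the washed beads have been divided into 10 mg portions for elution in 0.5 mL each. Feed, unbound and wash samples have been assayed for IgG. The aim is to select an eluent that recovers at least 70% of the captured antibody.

We will first vary acetate strength, testing 0.05, 0.1, 0.5 and 1 M at pH 4 for ten minutes, with beads fixed at 20 mg/mL. In suspensions this dense, weak buffer can leave most antibody bound despite further acidification, whereas 0.5 M should free roughly three quarters. Release will be calculated as eluted IgG/(feed − unbound − wash IgG). Because stronger buffer costs purity, we will inspect albumin by SDS-PAGE and adopt the lowest strength reaching 70%. Laboratories report mixed outcomes, so we will confirm the choice on a fresh preparation.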